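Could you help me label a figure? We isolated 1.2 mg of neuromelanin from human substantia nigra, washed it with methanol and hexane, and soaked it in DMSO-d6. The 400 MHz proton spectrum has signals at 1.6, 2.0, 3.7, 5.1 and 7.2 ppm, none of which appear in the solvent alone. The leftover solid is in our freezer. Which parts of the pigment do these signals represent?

Such spectra arise when roughly 5% of the pigment dissolves alongside loosely held compounds, which then look deceptively abundant. Your solvent control misses these, so retrieve that solid before labelling anything.

Extract it two or three more times, stirring very slowly for 48 hours in 0.7 mL of fresh DMSO-d6 without sonication. Record each supernatant identically, using water suppression and about 8,000 scans. Expect 7.2 and 3.7 ppm to wash out. Then measure diffusion by DOSY, and label as pigment only persistent peaks moving no faster than dolichol's 5.1 ppm signal.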